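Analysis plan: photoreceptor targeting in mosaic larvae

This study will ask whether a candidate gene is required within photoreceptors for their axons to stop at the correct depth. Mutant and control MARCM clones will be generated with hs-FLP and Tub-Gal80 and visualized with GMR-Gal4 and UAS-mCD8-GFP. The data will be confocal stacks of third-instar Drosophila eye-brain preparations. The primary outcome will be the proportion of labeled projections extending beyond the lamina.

We expect Bolwig's nerve to be GFP-positive despite Tub-Gal80, so counting every green projection would add one false overshoot per hemisphere. Scorers will first identify and exclude this bundle, which crosses the disc and follows the optic stalk to the larval optic neuropil. Only axons traceable to GFP-positive disc cell bodies will be scored. Preparations showing the nerve alone will be recorded as clone-free, with no inference of Gal80 failure. Because evidence for this pattern is limited, we will confirm it in unshocked larvae of the complete genotype.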